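A cell biologist would naturally assume that lipid which fails to pass between cells separated by a porous insert needs direct contact. Yet unfiltered medium from the donors can deliver it, possibly because the insert was retaining large carriers.

Likewise, an insecticide dissolved in plain solvent can seem harmless to citrus psyllids until a trace of surfactant is added, probably helping it across their waxy surface. Both negatives may reflect failed delivery.

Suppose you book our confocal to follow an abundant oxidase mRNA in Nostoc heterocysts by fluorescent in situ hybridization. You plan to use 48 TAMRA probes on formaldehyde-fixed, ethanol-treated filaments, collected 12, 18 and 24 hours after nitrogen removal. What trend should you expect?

Your probes also have something to cross, since heterocysts build a thick envelope during those hours. Like the insert or the wax, it could produce a false negative, here resembling gene shutdown. In Anabaena given extended ethanol treatment, labeling is reliable until about 20 hours and absent at 24. Unlike an insert, however, this obstacle seems to change: mature heterocysts label again at 48 hours, probably because the envelope grows leakier.

For Nostoc, treat that pattern as a suspicion. We recommend adding 36- and 48-hour samples even if the 24-hour slide is blank, with a ribosomal RNA probe to test access each time. Before calling late positives newly formed proheterocysts, look in brightfield for the thick envelope that marks maturity.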